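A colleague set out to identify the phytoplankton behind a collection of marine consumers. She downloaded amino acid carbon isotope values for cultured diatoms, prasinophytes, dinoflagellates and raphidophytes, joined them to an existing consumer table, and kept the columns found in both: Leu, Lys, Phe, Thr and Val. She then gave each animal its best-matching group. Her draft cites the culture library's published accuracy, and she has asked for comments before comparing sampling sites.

Isoleucine disappeared when the tables were joined. The accuracy she cites belongs to a panel that contained it, and on her remaining five amino acids, diatoms and prasinophytes are liable to overlap. Had lysine gone instead, all four groups should still have separated. Ile is easy to undervalue because it can matter greatly without leading the first discriminant axis.

She should run linear discriminant analysis on the cultures twice, with six amino acids and with her five. For each run, she should subtract each sample's mean over that panel and remove one centred column. The cross-validated confusion matrices will show how often diatoms and prasinophytes are mistaken for each other, which overall accuracy can disguise. The overlap is known from only one library, so she should quote her own rates.

If the two merge, she needs Ile measurements or a combined category. If her site comparison depends on telling them apart and Ile is unavailable, she should compare centred amino acids individually between sites. Any labels she keeps indicate resemblance and need a check on distance from the source cluster.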